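Many preparations peak at an intermediate setting, because forcing them further favours something other than the intended product.

Bacteria making the fluorescent protein smURFP are one example. Each chain needs a pigment that the cells also make. Strong induction leaves most chains empty, probably because protein synthesis outpaces the pigment supply, whereas weak induction fills most of them.

Another is anchoring a nanobody, a small antibody fragment, to a lipid vesicle. A reducing agent frees one attachment site, but harsh treatment probably opens an internal bond too. The protein picks up several anchors, leaving less of the singly anchored form.

The chemistries differ, but each step is both necessary and easy to overdo.

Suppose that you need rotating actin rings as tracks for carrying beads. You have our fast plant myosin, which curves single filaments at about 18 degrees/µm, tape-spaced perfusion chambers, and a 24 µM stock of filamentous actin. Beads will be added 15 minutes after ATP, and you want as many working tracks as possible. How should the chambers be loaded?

Rings arise from collisions, so here too is a necessary ingredient that invites excess, and excess may favour the wrong outcome. Actin corresponds to the inducer or reducing agent, and persistent streams to the empty or over-anchored protein. Perfusion aligns filaments into streams, which crowding appears to stabilise. A generously loaded chamber may offer no tracks when the beads arrive.

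Rings form best at about 15 filaments/µm², near where collective motion begins. At 40, well short of saturation, expect fewer rings and roughly twice the wait.

1. Raise the myosin loading until single-filament curvature levels off.
2. Dilute actin to about 2.4 µM, including a known trace of labelled filaments.
3. Bind it without ATP and wash out unbound filaments.
4. Divide the labelled count by the area and by the labelled fraction, aiming for 15 filaments/µm².
5. Add ATP and choose tracks after ten minutes, since some early rings dissolve.
6. If streams persist, check the wash and load less. Load more if filaments only circle independently.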